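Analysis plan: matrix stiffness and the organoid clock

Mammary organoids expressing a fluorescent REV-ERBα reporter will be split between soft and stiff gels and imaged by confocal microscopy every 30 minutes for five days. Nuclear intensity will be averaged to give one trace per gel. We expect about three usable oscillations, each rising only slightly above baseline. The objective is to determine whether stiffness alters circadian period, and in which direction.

Shallow traces arise as cells lose amplitude or synchrony, which can reshape successive cycles. Landmarks then shift unequally, so different estimators can yield significant effects of opposite sign.

We will therefore measure period over one window by a damped cosine fit and by mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Each will receive its own Bonferroni-corrected permutation test and be reported without pooling. Agreement in sign will support a direction, an isolated effect will be tentative, and opposing significant effects will be declared unresolved.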